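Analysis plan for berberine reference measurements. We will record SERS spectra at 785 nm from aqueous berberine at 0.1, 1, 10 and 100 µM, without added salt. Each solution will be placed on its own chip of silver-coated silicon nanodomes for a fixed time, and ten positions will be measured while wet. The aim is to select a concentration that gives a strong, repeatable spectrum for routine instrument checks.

Most people would first raise the concentration until the signal levels off, and we will do so. That approach fails when berberine itself aggregates a silver colloid, where the signal peaks near 1 µM and drops severalfold with excess. Our silver is fixed on a chip, so berberine cannot alter its aggregation. We will average the 1242-1308 cm⁻¹ band area across positions, plot it against concentration and choose the lowest concentration on the plateau. If no plateau appears, we will use the strongest repeatable signal.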